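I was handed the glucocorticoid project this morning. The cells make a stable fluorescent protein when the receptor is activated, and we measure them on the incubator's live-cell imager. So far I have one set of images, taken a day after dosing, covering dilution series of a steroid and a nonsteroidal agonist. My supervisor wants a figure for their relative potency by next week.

I should image both full dilution series repeatedly and calculate the EC50 ratio at every time that gives clear plateaus. Stable fluorescent protein accumulates, so a slower agonist could keep looking more potent while the faster one barely changes. Dividing the existing EC50s would only tell me the gap at that hour.

I'll also compare onset by staining for receptor entry into the nucleus, using each compound's 24-hour EC80. I can't predict the drift in these cells. If independent runs show it, my supervisor gets the ratio plotted against time.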